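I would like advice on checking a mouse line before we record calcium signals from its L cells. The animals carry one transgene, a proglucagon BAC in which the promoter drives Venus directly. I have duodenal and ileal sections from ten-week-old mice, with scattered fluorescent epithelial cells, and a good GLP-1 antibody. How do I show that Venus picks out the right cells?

Ordinary GLP-1 co-staining will do. Labelled villus mesenchyme is a concern when BAC proglucagon-Cre permanently marks cells, whether or not they still express the gene. Your Venus comes straight from the promoter and reports current expression, so that concern does not apply and extra stromal stains are unnecessary. Count cells across well-oriented sections, using a control without primary antibody to set the staining threshold. For each mouse and region, divide double-positive cells by all GLP-1 cells to get coverage, and by all Venus cells to get specificity. If agreement is good, start recording.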